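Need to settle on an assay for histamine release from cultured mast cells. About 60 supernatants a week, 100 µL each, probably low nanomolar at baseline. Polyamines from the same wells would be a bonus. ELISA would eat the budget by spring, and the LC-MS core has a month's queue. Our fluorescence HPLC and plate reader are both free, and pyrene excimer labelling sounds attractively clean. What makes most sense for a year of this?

I'd use the fluorescence HPLC with pyrene excimer labelling. It has the sensitivity for low nanomolar histamine and picks up polyamines too, while singly labelled amines contribute little at the excimer wavelength. Sixty samples plus standards means about two overnight runs a week.

As a starting point, mix 20 µL of supernatant with 40 µL of fresh 5 mM pyrenebutyric acid NHS ester in acetonitrile, add potassium carbonate to about 1 mM, and heat tightly capped at 100 °C. Compare 20 to 90 minutes and use the plateau. Run a water/acetonitrile gradient on C18, exciting at 345 nm and reading near 480 nm, with diaminoheptane as internal standard. Run each amine alone first to assign the peaks. If you label with pyrenesulfonyl chloride instead, histamine can give three widely separated peaks, probably isomers, whose areas you should sum.

Stimulate the cells in serum-free Tyrode's buffer, since amino acids consume reagent and serum oxidases destroy amines. Include unstimulated wells and lysed cells to calculate percentage release, and freeze the spare supernatant in polypropylene.

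Before committing, spend a week checking blanks, 1 to 500 nM standards and a 5 nM spike in real supernatant. If that disappoints, or you can drop the polyamines, HPLC with o-phthalaldehyde (OPA) is cheap and better established. OPA on the plate reader suits stimulated wells and lysates but will probably miss your baseline. For screens that only need to show degranulation, a beta-hexosaminidase plate assay is quickest.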